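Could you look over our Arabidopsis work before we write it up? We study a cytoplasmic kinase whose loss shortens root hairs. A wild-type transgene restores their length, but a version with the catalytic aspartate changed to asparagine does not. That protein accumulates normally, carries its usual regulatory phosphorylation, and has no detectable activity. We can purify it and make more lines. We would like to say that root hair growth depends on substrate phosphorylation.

Test at least one more inactive substitution, chosen by measured nucleotide binding, before making that claim. A stable, phosphorylated mutant may still have lost a conformation its partners need. In mammalian PKCα, D463N and D463H are both primed and inactive, yet only D463H behaves much like wild type. Its ATP binding is roughly a hundred times weaker than normal, against more than a thousand times for D463N.

Start by purifying several full-length variants and confirming that they are inactive. Histidine is a candidate, but may not be best for your enzyme.

Next, titrate ATP and ADP against each variant and wild type. For microscale thermophoresis, combine 50–100 nM labeled protein with 10 mM MgCl₂ and a twofold nucleotide series starting in the millimolar range. Without saturation, report only a lower bound on Kd. Even weak binders can give a thermal shift, so one concentration will not do.

Convert each Kd to occupancy with [ATP]/([ATP] + Kd), which ignores ADP competition. A variant whose Kd equals the cytosolic ATP concentration is only half occupied.

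Then compare turnover, phosphorylation, and fractionation in roots after a stimulus appropriate to your kinase. Trust most the variant that follows wild type. Finally, measure root hairs for all variants at matched protein levels, alongside wild-type and empty-vector lines.

If any inactive variant restores length, growth can proceed without catalysis in those plants. Look for overshoot at native expression, since a gain-of-function allele could bypass the usual mechanism. If none does, including a normally regulated one, your claim is stronger. Back it with acute inhibition if available, bearing in mind that ATP-competitive compounds change conformation too.

The PKCα precedent rests largely on overexpression in one cell line, labs disagree, and occupancy is not a proven cause, so let your root measurements decide whether it applies. For now, write that this allele failed to complement, through either lost catalysis or altered conformation.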